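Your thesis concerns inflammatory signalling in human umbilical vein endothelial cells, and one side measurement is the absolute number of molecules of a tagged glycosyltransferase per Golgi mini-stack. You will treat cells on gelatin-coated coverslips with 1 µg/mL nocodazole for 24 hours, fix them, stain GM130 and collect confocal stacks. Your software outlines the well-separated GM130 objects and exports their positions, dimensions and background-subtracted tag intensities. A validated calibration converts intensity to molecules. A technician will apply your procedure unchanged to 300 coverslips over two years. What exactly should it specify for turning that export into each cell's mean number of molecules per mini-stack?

The calibration gives molecules per outlined object. Averaging those values gives molecules per mini-stack only if each object contains one mini-stack, so the denominator needs examining.

Background is already subtracted, and the intensity conversion is validated. The enzyme lies slightly displaced from GM130, but axial blur and ordinary whole-object outlines should accommodate most of that offset. A day in nocodazole will arrest some cells in mitosis, but these round up, often detach and are readily distinguished from spread cells. Incomplete dispersal is unlikely after so long, and large remnants would be conspicuous.

The less visible possibility is that a clean, isolated object contains two or more stacks. Removing microtubules disperses the ribbon without necessarily breaking every lateral connection, and stacks forming at the same ER exit site can remain adjacent. With gaps below confocal resolution, they receive one outline. Separation from other objects therefore says little about internal number. If a third of objects were pairs, the simple mean would be 33% too high, with excellent reproducibility across all 300 coverslips. Inflammatory treatment could also alter pairing and mimic a change in enzyme content.

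Tag brightness cannot settle the count, because it is the quantity being measured. Keeping only the smallest objects would favour small stacks. GM130 dimensions offer independent information, since adjoining stacks should form longer, larger objects, although blur and natural size variation prevent assuming simple proportionality. The relationship must be established with stacks that are actually resolved, then fixed for the technician.

Specify each cell's mean as total calibrated molecules divided by the total estimated number of mini-stacks in those same objects. Assign each object its expected stack count from a fixed GM130 dimension table, established once by matched confocal and super-resolution imaging of control and stimulated cells. Include only spread interphase cells. Hidden multiples are a substantial risk, although results on their occurrence differ between labs and their frequency here is unknown.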